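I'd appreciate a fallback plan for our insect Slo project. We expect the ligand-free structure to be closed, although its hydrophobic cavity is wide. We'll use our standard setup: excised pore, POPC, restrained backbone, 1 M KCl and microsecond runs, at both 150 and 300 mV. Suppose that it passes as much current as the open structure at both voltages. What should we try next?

People would probably blame the strong field for forcing water in, but the same result at half the voltage would make that a poor first suspect.

I'd look instead at what neither run allows to vary. When a system has to change shape to switch off, bracing it leaves it switched on, and changing other conditions may never expose the brace. In the related BK pore, backbone restraints prevent the inner helices from closing ranks and displacing water, so a non-conducting channel reads as open. I suspect that yours could do likewise, though it needs testing.

Try releasing the whole protein, since side-chain freedom isn't enough. Take both structures after 50 ns of restrained filling and run them free, without voltage, for at least 200 ns, until water counts and helix separations are stable. Then collect five to ten unrestrained 1 µs replicas at 300 mV. If restraints were responsible, the ligand-free tetramer should compact slightly and reproducibly, remain intact, and lose both water and current, while the open one keeps conducting.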